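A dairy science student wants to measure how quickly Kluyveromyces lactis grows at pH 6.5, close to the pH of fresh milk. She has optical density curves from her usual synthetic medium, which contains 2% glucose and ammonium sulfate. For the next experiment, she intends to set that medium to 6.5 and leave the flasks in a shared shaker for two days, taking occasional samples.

**1. Will her curves describe growth at pH 6.5?**

They will not, because ammonium uptake releases acid and can take the culture below pH 4. Strong buffering creates another problem, since near neutrality even about 35 mM citrate-phosphate can greatly prolong the lag.

**2. Should she switch to urea?**

She should replace only part of the ammonium. Urea alone raises pH and can markedly slow some yeasts, notably Saccharomyces cerevisiae. Together, the two sources largely cancel each other's drift and preserve growth, so very little buffer is needed.

**3. What should she prepare and check?**

Each liter needs 2.5 g ammonium sulfate, 2.5 g urea, 20 g glucose, 1.7 g yeast nitrogen base lacking amino acids and ammonium sulfate, and any required supplements. She should include 14.2 mM Na₂HPO₄ and 2.9 mM citric acid, adjust to 6.5 with either, and filter-sterilize because heat decomposes urea. A fall of up to half a unit is likely. These buffer amounts are interpolated and few strains have been tested, so she should first compare growth with her usual medium and measure pH at the start, middle and end.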